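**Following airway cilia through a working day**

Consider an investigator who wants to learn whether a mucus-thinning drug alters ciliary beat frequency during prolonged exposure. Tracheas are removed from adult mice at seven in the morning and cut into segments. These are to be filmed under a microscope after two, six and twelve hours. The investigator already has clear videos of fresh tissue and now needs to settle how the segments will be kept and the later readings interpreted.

The usual approach is to keep tissue in phosphate-buffered saline and compare later readings with the first, but this confuses the drug's effect with the bath's. Even Dulbecco's formulation lets cilia slow over several hours, and plain saline lets them stop altogether. The additions that matter are potassium and glucose. Given these, fresh mouse trachea sustains its beat frequency for twelve hours without added calcium, magnesium or buffer.

Prepare the bath with 8.77 g NaCl (150 mM), 0.309 g KCl (4.15 mM) and 1.80 g anhydrous D-glucose (10 mM) per liter. Glucose is needed whenever a session exceeds two hours, and lower concentrations are untested. Use this solution from dissection through imaging, and hold the segments at 37–37.5 °C without added CO₂. Both cold plain saline and prolonged refrigeration sharply reduce the number of beating cells.

A sustained frequency is not a constant one. With glucose, it climbs by roughly a third, and an inert drug could thus appear stimulatory. The cause is unknown, and richer medium does not abolish the rise. Each treated segment must therefore be compared with an untreated segment from the same animal at the same hour. A full-length pilot, run beside L-15 with 10% fetal bovine serum, establishes the local drift.

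At each time, capture one second at about 300 frames per second to obtain frequency. Then capture ten seconds at 30 frames per second to count beating cells per field and follow 1 µm beads. This second video exposes damaged tissue whose scattered survivors beat normally but transport nothing. Directionality, defined as net displacement divided by path length, exceeds 0.9 in fresh tissue and approaches 0.2 for Brownian motion. Flow may slow by twelve hours even in complete medium.

Support for this bath is limited and concerns frequency alone, so the pilot should also assess flow, viability and pH. It is unvalidated for human tissue, cultured cells and longer sessions. Work that depends on extracellular calcium or controlled pH still requires calcium or a buffer.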